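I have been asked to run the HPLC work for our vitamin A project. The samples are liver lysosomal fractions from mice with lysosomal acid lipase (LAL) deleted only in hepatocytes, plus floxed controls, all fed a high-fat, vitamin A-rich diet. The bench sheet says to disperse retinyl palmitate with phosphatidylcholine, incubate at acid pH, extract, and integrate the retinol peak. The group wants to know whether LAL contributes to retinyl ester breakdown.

A quick run could give matching retinol peaks and wrongly dismiss LAL. Without negatively charged phospholipids, the LAL in my controls would work poorly, while other acid lipases would release retinol in both groups. Neither better chromatography nor extra mice could recover a difference that never developed in the tube.

My main change is therefore to the emulsion. I will disperse the ester with 45 µM phosphatidylcholine/phosphatidylinositol at 3:1 molar, plus 17 µM bis(monoacylglycero)phosphate. A companion batch, with the same ester concentration and just 45 µM phosphatidylcholine, will tell me about the other enzymes.

Working in dim light, I will dry each mixture, sonicate it into 100 mM sodium acetate at pH 4.5, and add 5% fatty-acid-free albumin. Each reaction gets equal volumes of substrate and sample, with 50 µg protein, and an hour at 37 °C. Detergent must match throughout, as Triton X-100 depresses activity. Blanks without added ester will account for the samples' own retinoids.

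For the pilot, every preparation meets both emulsions under three conditions: vehicle, 20 µM Lalistat 2 to block LAL, and 20 µM orlistat to block lipases broadly. After converting peaks to rates, I will assign vehicle minus Lalistat to LAL and list what survives separately, in nmol per hour per mg.

I expect the charged lipids to pull the genotypes apart and orlistat to remove most hydrolysis. I also need lysosomal markers for both groups, because fatty livers fractionate badly. Some Lalistat sensitivity in these knockouts would be plausible, since other cells still make LAL and may pass it to hepatocytes.

Little evidence tells me how much masking to expect on this diet. My own pilot difference Δ will set group size, at about 16(SD/Δ)² + 1 for 80% power. If totals still coincide, I will compare the Lalistat-sensitive rates.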